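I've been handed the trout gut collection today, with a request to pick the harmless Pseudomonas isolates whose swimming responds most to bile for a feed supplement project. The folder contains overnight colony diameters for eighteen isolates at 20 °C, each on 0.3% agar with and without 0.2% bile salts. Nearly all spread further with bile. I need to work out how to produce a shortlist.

The natural first move is to rank the diameter ratios. But even half this bile dose can loosen such dilute agar, so I might be ranking responses to an easier gel. The evidence is slim, so I'll check our sterile plates with sinking beads.

I'll take each isolate to mid-log with and without bile, wash gently, inoculate matching bile-free plates without delay, and measure as soon as halos appear. Short-lived responses could vanish that way, so I won't discard the negatives. Videos of cells remaining in bile broth, alongside untreated controls, will decide my shortlist.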